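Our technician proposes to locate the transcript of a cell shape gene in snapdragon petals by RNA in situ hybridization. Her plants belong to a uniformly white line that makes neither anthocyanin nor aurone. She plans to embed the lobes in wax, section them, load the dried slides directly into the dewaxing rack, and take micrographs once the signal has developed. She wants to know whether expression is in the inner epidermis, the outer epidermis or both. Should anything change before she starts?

She should run the experiment as planned, taking the dried slides straight into dewaxing.

An earlier imaging session is worthwhile when the aim is to relate expression to a colour pattern within a section. In coloured snapdragon flowers, magenta anthocyanins and yellow aurone glycosides can remain visible in wax despite being water-soluble, and can then be lost as the slides are dewaxed and processed. That is only thinly documented, but it is reason enough to photograph such sections while the wax is present.

Her line makes neither pigment. There is no magenta or yellow pattern in the living flower, so there is none to lose from a slide. Her question concerns tissue layers, which she can identify from the anatomy of the finished sections.

The work can therefore follow the ordinary order:

1. She should fix, dehydrate and embed the lobes by the laboratory's standard protocol, recording their orientation so that she can tell the inner surface from the outer.

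2. She should cut sections through the thickness of the lobe, so that both epidermal layers are present, then mount, label and dry them.

3. She can then load the rack and dewax, without stopping to take pigment photographs.

4. She should carry out the pretreatments, hybridization, washes and detection as she normally would, with her usual controls.

5. Once the signal has developed, she should photograph the sections and record whether it lies in the inner epidermis, the outer epidermis or both.

Those final micrographs will hold both things she needs to compare, namely the signal and the cell layers. The plan is approved without changes, and she can begin collecting flowers.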